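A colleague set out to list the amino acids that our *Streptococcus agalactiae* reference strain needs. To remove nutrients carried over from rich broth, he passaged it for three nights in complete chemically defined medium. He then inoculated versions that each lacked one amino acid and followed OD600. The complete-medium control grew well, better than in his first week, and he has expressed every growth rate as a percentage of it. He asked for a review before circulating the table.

The table cannot yet be assigned to the reference strain. In defined medium, mutants of the fatty acid synthesis repressor FabT can reach a fifth or more of the population in one to three overnights. The passages meant to remove nutrients may have changed the genotype, and the improved control is a reason to check.

He should repeat the assay, removing carryover by washing. Three colonies should each get one Todd Hewitt overnight and a subculture in the same broth to OD600 0.4. After two washes in defined medium without amino acids, they can enter the test wells at 0.05. He should leave the first one or two doublings out of each fit and report lag separately.

He should also sequence *fabT* from whole-population pellets of the inocula and each endpoint. Double peaks or overlapping traces indicate a mixture, although variants under about 15–20% can escape detection. Any late-growing culture deserves regrowth in Todd Hewitt and retesting, since adjustment should reset whereas a mutation persists.

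This selection is known from one strain background and recipe. Whether it alters his amino acid results is something the repeat must establish.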